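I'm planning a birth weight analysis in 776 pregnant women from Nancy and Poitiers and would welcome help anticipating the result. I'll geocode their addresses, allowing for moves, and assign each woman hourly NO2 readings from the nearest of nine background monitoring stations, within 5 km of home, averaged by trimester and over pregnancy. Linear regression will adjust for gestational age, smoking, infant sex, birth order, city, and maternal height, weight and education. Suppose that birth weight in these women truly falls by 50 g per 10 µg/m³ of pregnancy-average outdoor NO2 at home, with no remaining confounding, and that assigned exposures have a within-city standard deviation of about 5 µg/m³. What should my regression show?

An NO2 molecule in town typically forms near traffic, as exhaust NO meets ozone. Within minutes it is diluted, carried along streets or split by sunlight and re-formed. Concentrations therefore change over tens to hundreds of metres, and air reaching a monitor kilometres away is no longer the air outside a given home. Weather and season affect both places together, but local sources do not.

Whether this biases the slope depends on the kind of error. If each station represented the average of its assigned homes, scatter around that average would mainly cost precision. However, a station's own surroundings give it a persistent offset, which is passed to every woman assigned to it and never averages out. Nine months of averaging removes most seasonal variation, leaving a standard deviation of perhaps 2 µg/m³, and adjustment for city removes the contrast between cities. Much of the 5 µg/m³ spread must then come from differences among a few stations. Background siting limits their offsets, but a plausible 3 µg/m³ would account for about a third of the exposure variance and shrink the slope by roughly that fraction.

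Precision is also limiting. With a residual birth weight standard deviation of roughly 400 g, the standard error is 400 divided by the product of 5 and the square root of 776, or about 29 g per 10 µg/m³. Even an unattenuated effect would reach significance only about 40% of the time.

The likeliest result is a weakened, nonsignificant negative slope, roughly 30 to 35 g lost per 10 µg/m³, with a 95% interval of about −90 to +25 g. That would not be evidence against the true effect. The actual attenuation needs checking with home measurements or a validated fine-scale model, and restricting to women within 1 to 2 km of a station is a useful, though less precise, sensitivity analysis.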